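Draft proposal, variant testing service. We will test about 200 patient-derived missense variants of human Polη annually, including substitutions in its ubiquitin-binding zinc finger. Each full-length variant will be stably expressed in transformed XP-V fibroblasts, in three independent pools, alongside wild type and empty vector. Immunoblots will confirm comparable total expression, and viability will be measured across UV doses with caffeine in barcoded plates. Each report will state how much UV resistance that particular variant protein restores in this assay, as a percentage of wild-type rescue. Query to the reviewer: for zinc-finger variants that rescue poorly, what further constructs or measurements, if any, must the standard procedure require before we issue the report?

Two hundred variants in triplicate already means six hundred pools a year, each with a dose curve, so I want any compulsory addition to be capable of changing the reported number. A zinc-finger substitution might weaken ubiquitin binding, misfold the domain, or disturb the neighbouring sequences used for nuclear import and PCNA binding. Poor rescue would not distinguish these. Yet each is a real property of that variant protein, and the report attributes nothing to a particular mechanism. A domain deletion or a second substitution would measure a different protein.

I do wonder about total expression concealing a small nuclear pool. But if the substitution keeps the polymerase away from stalled forks, the lost protection belongs in the result. Forcing it into the nucleus could erase the very defect being measured. Simple shortage of protein is already covered by the immunoblots.

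Saturation seems the larger effect. A transgene may supply more polymerase than damaged forks need, so a variant with half the normal activity could still rescue almost fully. That would tend to hide defects, though, and hardly explains poor rescue beside comparably expressed wild type. The words “in this assay” cover that limit, as they cover the transformed background and caffeine sensitisation.

Could the cells mislead me by chance? Pools average over many integration sites, and three independent ones are unlikely to share an accident large enough to mimic lost rescue. Empty vector fixes the floor, wild type sets the scale, and the dose series guards against comparing them only where everything lives or dies. I see nothing peculiar to the zinc finger that undermines those controls.

I would require no further constructs or measurements. Issue the report for poorly rescuing zinc-finger variants as proposed, as a percentage of wild-type rescue in this assay. I am confident the procedure supports that statement.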